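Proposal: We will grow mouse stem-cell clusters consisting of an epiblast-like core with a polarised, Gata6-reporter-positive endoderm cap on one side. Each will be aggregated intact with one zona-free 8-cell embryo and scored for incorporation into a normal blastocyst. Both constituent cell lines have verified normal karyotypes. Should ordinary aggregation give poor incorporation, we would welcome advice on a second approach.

Review: Aneuploidy is the customary suspect, but the karyotypes make it unlikely.

More relevant is that a lopsided object must be swallowed up from a single point of contact. An epithelial patch lying away from that point may never be covered, probably because one polarised layer cannot extend over another.

The cap resembles the primitive endoderm of an E4.5 inner cell mass. Left facing outward, that tissue stays on the surface in place of trophectoderm, and the blastocysts can implant but are not carried to term. Your clusters may behave similarly, making competent cells look incapable of incorporation.

I would first try what works for the natural tissue, which is endoderm against the blastomeres and epiblast away. Locate the cap by fluorescence, attach it to the host using phytohaemagglutinin, and confirm its position in the well. Include some reversed pairs, and stain both groups for CDX2 at 48 hours. If orientation is responsible, cap-first clusters should lie wholly within continuous trophectoderm.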